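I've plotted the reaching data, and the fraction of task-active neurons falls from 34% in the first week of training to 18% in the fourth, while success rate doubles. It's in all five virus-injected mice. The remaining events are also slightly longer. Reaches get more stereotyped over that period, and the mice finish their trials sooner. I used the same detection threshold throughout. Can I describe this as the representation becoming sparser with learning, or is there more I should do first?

Not yet. Longer events suggest rising indicator expression, which can alter detection and cell health, and shorter trials give neurons fewer chances to count as active. I'd check these first:

- Match trial counts and use equal windows around reach onset, testing activity against time-shuffled data.
- Compare reaches with similar trajectories and speed, since less varied movement may recruit fewer neurons.
- Exclude cells with filled nuclei from both weeks, and check baseline brightness, decay times and activity outside the task. A similar decline there points towards expression.
- Repeat across several noise-scaled thresholds, ideally in tracked cells, using mice as replicates.

If the drop survives, sparser is fair. Attributing it to learning is strongest with untrained mice imaged at matching times after injection. Until then, write that "the fraction of detectably task-active neurons declined during training."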